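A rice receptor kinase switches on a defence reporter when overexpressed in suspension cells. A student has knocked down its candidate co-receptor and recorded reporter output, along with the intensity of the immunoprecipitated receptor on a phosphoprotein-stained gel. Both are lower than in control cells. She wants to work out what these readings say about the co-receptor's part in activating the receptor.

Measure phosphorylation per unit of receptor, and if knockdown lowers receptor abundance, add a dominant-negative test in unsilenced cells.

To see why, let R be receptor amount and p its average phosphate content. Ignoring background, Pro-Q Diamond staining gives Q = aRp, where a is a constant. Halving R therefore looks exactly like halving p. Reporter output likewise depends on both amount and activity.

We cannot assume that R is fixed. Inactivating a receptor's kinase often raises R, yet removing a partner can lower it, as happens to SOBIR1 after BAK1/SERK3 silencing. Whether this rice pair does so must be measured.

Restaining with Sypro Ruby gives S = bR, so Q/S = (a/b)p. The constants cancel against the control:

Relative phosphorylation = 100 × (Q/S) / (Q/S of control).

This fails for bands near background, which kinase-dead receptor helps define, and it cannot correct the reporter. Hence co-express a neutral control, wild-type co-receptor or competing inactive variant, adjusting DNA to equalise R. Lower Q/S and reporter output with variant than with wild type support a signalling role, without proving direct phosphate transfer.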